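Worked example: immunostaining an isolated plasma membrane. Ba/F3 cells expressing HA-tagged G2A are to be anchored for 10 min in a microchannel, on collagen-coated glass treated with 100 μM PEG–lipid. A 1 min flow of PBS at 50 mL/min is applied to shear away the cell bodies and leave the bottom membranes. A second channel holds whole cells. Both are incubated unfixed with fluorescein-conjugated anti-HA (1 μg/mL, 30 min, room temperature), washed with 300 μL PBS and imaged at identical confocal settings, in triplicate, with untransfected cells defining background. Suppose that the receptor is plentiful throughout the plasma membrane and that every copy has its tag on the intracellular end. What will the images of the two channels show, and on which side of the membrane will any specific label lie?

Consider what a receptor in the bottom membrane goes through. During the ten minutes of anchoring, PEG–lipid tails insert into the outer leaflet around it, while its tag stays in the cytosol. The flow then tears away the cell above. The tethered bilayer keeps its orientation, so the tag now faces open buffer. Over the next half hour, soluble partners drift away, but seven transmembrane helices hold the receptor in place, and the short, linear HA epitope needs neither ATP nor native folding to bind antibody.

Antibody might also creep into the PEG-filled gap beneath the sheet, but it would find no HA there. To confuse the result, trapped antibody would have to survive washing in amounts rivalling binding to a plentiful receptor. That is unlikely at 1 μg/mL, and it would also appear under untransfected sheets.

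A whole cell, meanwhile, spends roughly 40 minutes anchored without meeting detergent or fixative. It should remain sealed, and any antibody it takes up stays inside endosomes, still separated from the tag. An occasional damaged cell may stain, but these mild conditions should not cause widespread leakage.

You should therefore see fluorescent, cell-footprint-sized patches in the sheared channel, well above background, while the whole cells look essentially like untransfected ones. The specific label will lie on the cytoplasmic face, pointing up into the channel and away from the glass. That assignment follows from the tag's location and accessibility, since the confocal cannot resolve the two faces.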